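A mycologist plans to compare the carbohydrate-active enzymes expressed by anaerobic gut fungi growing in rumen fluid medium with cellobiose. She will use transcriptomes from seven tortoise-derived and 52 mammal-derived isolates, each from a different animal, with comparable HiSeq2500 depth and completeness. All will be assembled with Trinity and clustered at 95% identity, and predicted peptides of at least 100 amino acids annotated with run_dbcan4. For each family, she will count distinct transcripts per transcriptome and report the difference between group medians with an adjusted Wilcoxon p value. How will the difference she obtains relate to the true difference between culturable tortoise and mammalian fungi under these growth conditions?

The seven-versus-52 imbalance would matter greatly if she pooled each group and counted everything detected, because 52 isolates offer many more chances to find rare enzymes. She is instead counting within each transcriptome and comparing medians, and a median does not systematically grow as isolates are added. With each isolate from a different animal, the imbalance mainly affects precision, which the seven tortoise isolates will limit. A gap of one or two transcripts may be unstable, whereas a large, consistent gap is unlikely to arise this way.

Transcript counting is another possible source of distortion. Trinity can split a gene into fragments or isoforms, while clustering at 95% can merge close paralogues. To create a substantial group difference, these errors would have to act quite differently in the two groups. Comparable depth and completeness, with the same assembly and annotation, leave little reason to expect that, although the counts should still be described as distinct expressed transcripts, since they do not measure gene copies or enzyme activity.

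Her difference should therefore be a reasonable, approximately unbiased estimate of the true difference among culturable isolates on this cellobiose medium, with sampling error that could fall in either direction. Large differences should have the right sign and roughly the right size. Small ones may miss the adjusted Wilcoxon threshold, so a confidence interval for each median difference will help show what a nonsignificant family still leaves open.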